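A mouse leg muscle, stretched repeatedly in warm buffer with glucose and amino acids, activates its growth signaling. Its protein synthesis, however, shows no detectable rise. In complete culture medium both increase, possibly because more nutrients are available. More generally, having a product's obvious building blocks does not mean that tissue has everything needed to make it, and the shortfall can pass for an inability to respond.

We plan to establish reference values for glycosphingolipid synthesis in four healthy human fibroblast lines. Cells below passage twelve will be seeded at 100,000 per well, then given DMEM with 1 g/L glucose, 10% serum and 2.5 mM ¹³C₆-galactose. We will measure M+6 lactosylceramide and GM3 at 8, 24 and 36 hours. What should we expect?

This plan also offers a building block in a lean bath. Galactose matches the amino acids, low-glucose DMEM the buffer, and labeled lipid the new protein. Expect weak labeling, and reference values that understate what healthy cells can do.

Unlike the muscle's unknown requirement, the ingredient to restore here is identifiable. Both low-glucose and glucose-free DMEM reportedly give much poorer labeling than the regular formula, although no size is established. Fibroblasts burn galactose poorly, so they probably lose more in synthesis than they gain from less diluted tracer. Separately, label reaches both hexoses, so counting only M+6 underestimates product more than threefold.

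1. The day after plating, add 2.5 mM tracer in medium with 25 mM glucose (4.5 g/L), without starving the cells.
2. Acquire M+6 and M+12 for both lipids.
3. Confirm that labeled product rises with time and that M+12 dominates, at roughly 70% or more.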